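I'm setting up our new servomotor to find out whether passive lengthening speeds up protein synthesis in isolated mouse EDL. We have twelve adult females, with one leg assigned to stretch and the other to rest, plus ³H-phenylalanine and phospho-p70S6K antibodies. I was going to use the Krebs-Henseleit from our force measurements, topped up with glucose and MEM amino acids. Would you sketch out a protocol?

Fill the baths with high-glucose DMEM (25 mM glucose) instead. Your supplemented Krebs could give you an excellent phospho-p70S6K response and no detectable increase in synthesis, while DMEM allows both.

Mount each muscle at optimal length, around 13.5 mN passive tension, at 37 °C with 95% O₂/5% CO₂. Allow 30 minutes to equilibrate, then give one side 90 minutes of intermittent 15% stretch. Supply fresh medium every 30 minutes. The last change should contain 2.7 mM phenylalanine, counting DMEM's own 0.4 mM, and 10 µCi/mL tracer. Keep a sample of it.

Afterward, rinse three times in ice-cold PBS, homogenize in 10% trichloroacetic acid, wash the pellet at least five times, and dissolve it in 0.15 M NaOH for an hour at 55 °C. The hourly rate is (cpm/mg protein) ÷ (medium cpm/nmol phenylalanine × 0.5).

Treat your first few mice as a pilot, since the case for DMEM comes from one laboratory. Judge success by incorporation, and use DMEM for any muscles destined for blots as well.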